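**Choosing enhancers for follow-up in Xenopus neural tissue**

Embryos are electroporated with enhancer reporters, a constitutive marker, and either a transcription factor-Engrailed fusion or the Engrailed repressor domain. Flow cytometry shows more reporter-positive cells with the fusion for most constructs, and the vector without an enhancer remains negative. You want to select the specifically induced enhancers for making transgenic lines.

**Possible cause:** The fusion may be elevating enhancers generally. A silent vector cannot exclude this. Rises of roughly two- to fourfold are possible, though that estimate rests on one chick system.

**Fix:** Repeat with a measurable, same-backbone enhancer from an unrelated neural cell type outside the factor's control, under both effectors. For every reporter, divide the mean percentage positive with the fusion by that with Engrailed. Advance only candidates that increase significantly and whose fold change clearly beats the unrelated enhancer's in two independent experiments. A small p-value alone is insufficient.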